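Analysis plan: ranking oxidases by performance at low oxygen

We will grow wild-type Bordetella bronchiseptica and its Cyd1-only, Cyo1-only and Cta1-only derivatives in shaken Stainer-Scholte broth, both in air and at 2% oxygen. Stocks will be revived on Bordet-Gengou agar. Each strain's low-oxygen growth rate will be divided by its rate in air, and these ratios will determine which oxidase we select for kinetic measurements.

Every ratio needs a sound baseline. Transferred directly from Bordet-Gengou plates, the Cta1-only strain can fail even in air, where its established cultures approximately match wild type. All starters will therefore come from colonies restreaked on Stainer-Scholte agar.

If another strain fails in air, we will compare equal viable inocula, washed and at two densities, from both agars. If only one agar yields growth, we will use that source. If washing or more cells suffices, we will adjust the inoculum. If nothing helps, we will leave that strain unranked.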